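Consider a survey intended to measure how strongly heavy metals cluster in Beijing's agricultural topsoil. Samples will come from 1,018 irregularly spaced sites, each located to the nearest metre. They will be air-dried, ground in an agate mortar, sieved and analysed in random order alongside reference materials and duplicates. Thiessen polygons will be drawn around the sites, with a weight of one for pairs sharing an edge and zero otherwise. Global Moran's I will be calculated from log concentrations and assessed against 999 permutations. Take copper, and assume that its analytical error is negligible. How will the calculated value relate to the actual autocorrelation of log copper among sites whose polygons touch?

I'll follow the copper from the field to the statistic. It isn't volatile, so air-drying leaves it in the soil, and agate neither adds nor removes a meaningful amount. Sieving leaves stones and roots behind, which is part of how soil concentration is normally defined. Could preparation add noise that weakens the spatial pattern? A brass sieve could contribute copper, but nylon is standard for metals work, and with analytical error taken as negligible there is little to dilute the real differences between sites. Random analysis order also prevents instrument drift from masquerading as geography.

Each concentration is then logged and attached to a location. Could position errors give it the wrong neighbours? With 1,018 sites across Beijing's farmland, I'd expect spacings of roughly a kilometre or more. An error of a metre could alter only the occasional vanishingly short boundary, among roughly 3,000 neighbouring pairs.

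Next I wonder whether requiring a shared edge omits polygons that touch only at a corner. On a square grid that would matter, because including corners doubles the neighbours from four to eight. Thiessen polygons around irregular points almost always meet three at a vertex, however, and each pair of those three already shares an edge. A corner-only contact needs four sites lying exactly on one otherwise empty circle. That will be absent or extremely rare here, and even a few such pairs would shift the statistic by only roughly a thousandth.

I therefore expect the calculated Moran's I to match the actual autocorrelation of log copper among sites whose polygons touch, with no material inflation or attenuation. Counting corners as well would give the same or practically the same value. The permutations don't alter it, but simply test it against a null expectation of about −0.001, with a smallest one-sided p-value of 0.001.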